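A light-inducible RNA editor is supposed to alter transcripts only on illumination. However, light merely steers an enzyme that is always active, and when plentiful, that enzyme edits in darkness too. As with any incomplete switch, a strong final signal can therefore accompany a poor on-to-off ratio.

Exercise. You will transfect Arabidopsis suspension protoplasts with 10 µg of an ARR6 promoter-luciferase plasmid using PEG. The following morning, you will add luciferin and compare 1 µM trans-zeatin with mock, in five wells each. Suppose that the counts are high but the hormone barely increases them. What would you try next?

Solution. Ask what the system does before it is triggered, because unprompted output enlarges the denominator of every ratio. Mock wells match the editor's dark condition, and hormone matches light. The plasmid is expressed all night, so old luciferase probably swamps the new, making healthy cells seem insensitive.

Whereas the editor calls for comparing enzyme variants, this assay first needs a shorter rest. The overnight background can hide most induction even though endogenous genes still respond. Transfect early, supply 200 µM luciferin at 6 hours, and take readings every 5 minutes. Add the same hormone dose at 7 hours, looking for a fast promoter's peak 1 to 2 hours afterwards.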